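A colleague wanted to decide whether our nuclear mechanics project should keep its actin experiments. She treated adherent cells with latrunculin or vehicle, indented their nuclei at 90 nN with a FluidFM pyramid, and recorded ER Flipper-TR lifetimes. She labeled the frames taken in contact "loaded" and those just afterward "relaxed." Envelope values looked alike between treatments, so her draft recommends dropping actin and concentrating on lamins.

These data cannot justify dropping actin, because pyramids can conceal the effect of disrupting it. The "relaxed" label is also doubtful, since removing a pyramid probably imposes fresh stress and pushes envelope and ER lifetimes higher still. She should subtract each cell's final contact lifetime from its first retracted one and compare that change with untouched and continuously indented controls. Then she should repeat the treatment using sharpened cylinders of similar stiffness, which act more locally and avoid the extra rise. This behavior is documented only narrowly, so her own repeat should decide.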